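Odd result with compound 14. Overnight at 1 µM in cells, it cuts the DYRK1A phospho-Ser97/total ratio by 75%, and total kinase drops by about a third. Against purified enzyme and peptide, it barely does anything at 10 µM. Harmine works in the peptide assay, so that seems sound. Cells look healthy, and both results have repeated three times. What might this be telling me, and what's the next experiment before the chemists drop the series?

Keep the series. Compound 14 may inhibit DYRK1A while it folds, as FINDY does. Ser97 is phosphorylated during that window, which your peptide assay misses, and kinase that fails to mature is often degraded.

1. Translate DYRK1A cell-free for two hours, adding 0.1 to 10 µM compound either at the start or after stopping translation. Include DMSO, harmine and ideally FINDY.
2. Measure phospho-Ser97/total and, after washing, peptide activity. Inhibition only with early addition supports a folding mechanism.
3. If neither works, suspect an active metabolite or an indirect cellular effect, and check treated cells by LC-MS. A one-hour enzyme preincubation at low ATP will also test for slow binding.

Meanwhile, rank analogues by cellular phospho-Ser97, since the peptide assay could discard your best compounds. For a purified ranking assay later, DYRK1A Y319E expressed in E. coli at 6 °C starts low in phospho-Ser97 and gains it with ATP. It probably mimics the intermediate only partly, so confirm hits on wild type.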